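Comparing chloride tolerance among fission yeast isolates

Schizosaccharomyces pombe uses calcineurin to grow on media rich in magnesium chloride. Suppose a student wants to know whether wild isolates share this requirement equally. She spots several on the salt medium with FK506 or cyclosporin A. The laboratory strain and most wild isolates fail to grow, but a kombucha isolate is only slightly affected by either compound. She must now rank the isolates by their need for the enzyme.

Ranking by drug response assumes that the enzyme is equally inhibited in every isolate. Yet inhibition requires entry, retention and enough binding protein, which is FKBP12 for FK506 and cyclophilin A for cyclosporin A. One isolate can fall short for both drugs at doses that stop its relatives. The student should expect gene deletion to reveal a greater need.

She begins by obtaining two independent deletions of the catalytic subunit gene, ppb1, in each background. Complementation is best done at the native locus, since insertion elsewhere may restore only some functions.

Parents and mutants are spotted in fivefold steps, with and without added salt, on vehicle and on each inhibitor. Starting conditions are 1 µg/mL FK506, 100 µg/mL cyclosporin A and 48 hours of incubation, adjusted if the controls require it.

Three comparisons follow. The untreated mutant against its untreated parent measures dependence: n missing spots represent about a 5^n-fold reduction, after allowance for poor growth without salt. The untreated mutant against the treated parent tests the drugs, with a weaker mutant implying incomplete inhibition. Finally, mutants from different backgrounds reveal real variation in dependence. Any further drug injury to a mutant suggests additional targets, a particular concern with FK506.

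Stressed cells are then transferred to ordinary medium for 48 hours, where regrowth distinguishes arrest from death.

The plate ranking remains provisional, because residual mutant growth on agar can conceal dependence a second time. An apparently hardier mutant may be as impaired as the others in liquid. The student therefore checks the order in triplicate shaken cultures, with and without salt, for up to 96 hours.

These expectations come from limited evidence in a different fungus, and only her own comparisons can establish them here. No general factor converts drug response into dependence. Inhibitors may closely mimic deletion in sensitive isolates, and can overstate dependence when off-target toxicity dominates.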